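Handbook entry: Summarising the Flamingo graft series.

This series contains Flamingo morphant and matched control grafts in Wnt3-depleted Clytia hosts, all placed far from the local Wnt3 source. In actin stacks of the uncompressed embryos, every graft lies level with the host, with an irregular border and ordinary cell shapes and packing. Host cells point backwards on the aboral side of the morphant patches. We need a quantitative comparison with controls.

1. Keep every graft. Grafts can create aboral poles themselves when they protrude, form rosettes or are ringed by elongated cells. These are level and normally packed, so the usual analysis applies.
2. Calculate atan2(Δy, Δx) from apical centroid to basal body, relative to the oral direction. Count offsets below 1 µm separately as unpolarised, because their angles are unreliable.
3. Compare circular means and spreads inside, oral, lateral and aboral to grafts. Use embryos as replicates, because neighbouring cells are coupled.
4. Attribute aboral reversal absent from controls to the knockdown, since the surgery was matched.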